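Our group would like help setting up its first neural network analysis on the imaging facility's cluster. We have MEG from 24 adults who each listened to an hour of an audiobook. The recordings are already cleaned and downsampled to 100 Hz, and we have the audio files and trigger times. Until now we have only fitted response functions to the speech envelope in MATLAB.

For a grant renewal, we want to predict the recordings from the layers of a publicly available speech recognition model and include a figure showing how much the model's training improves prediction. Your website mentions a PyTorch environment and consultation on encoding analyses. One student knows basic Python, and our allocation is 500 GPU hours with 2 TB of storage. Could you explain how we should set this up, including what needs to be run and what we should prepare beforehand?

I'd use the cluster to extract network features in Python and keep the regression in MATLAB, where your envelope pipeline already does most of the job. Your allocation is ample. If everyone heard the same audiobook, extraction should take a few GPU hours at most, and the regressions can run on CPUs.

Beforehand, prepare the exact audio played as 16 kHz mono files, a table linking each file to its MEG triggers, any sound delivery delay, and a list of bad segments. Reproduce one participant's envelope result on the cluster to check alignment.

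Your student will need PyTorch, torchaudio and Hugging Face transformers. The Whisper base encoder is a manageable first model, with six layers and 20 ms steps. Download it in advance, since compute nodes may lack internet access. Run it in evaluation mode on overlapping 30-second windows, discard the edges and padding, and save every layer. Repeat with five randomly initialized copies, built with `WhisperModel(config)` using different seeds and identical preprocessing. Use this default initialization because shuffling the trained weights can destroy stimulus information and exaggerate the benefit of training. Also save Whisper's own log-mel input, and add envelope and onsets to it for an acoustic baseline.

Downsample the MEG to 50 Hz to match. Standardize each layer and reduce it to about 100 principal components, estimating both steps from training data only. Fit ridge regression, for example with the mTRF-Toolbox, using lags from 0 to 600 ms. Hold out contiguous ten-minute blocks, choosing penalties and layers within the remaining data, separately for each model. Pilot one participant to measure memory and runtime, then submit all 24 as a job array.

For the figure, plot held-out correlation against layer for trained and random networks, with the acoustic baseline as a horizontal line and the same sensors throughout. Add each participant's trained minus random difference, with a confidence interval across participants. Early random layers should roughly match a regression on the log-mel input alone. If they fall well below it, check for saturated or silent units and lead with the gain over acoustics. Whisper sees future audio within each window, so avoid claims about response latency.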